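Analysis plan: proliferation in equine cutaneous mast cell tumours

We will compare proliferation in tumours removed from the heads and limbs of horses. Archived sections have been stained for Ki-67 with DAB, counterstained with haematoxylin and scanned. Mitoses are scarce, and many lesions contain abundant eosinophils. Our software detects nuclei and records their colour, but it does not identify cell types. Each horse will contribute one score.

These scores arise when software measures brown pigment in every nucleus, whichever cell contains it. Granulocytes often acquire weak, nonspecific colour, so accepting all brown nuclei can inflate both percentage and density in slowly dividing tumours.

Our primary outcome will therefore be strongly positive nuclei per mm² of tumour. Outlines will exclude ulcers, adnexa, large vessels and lymphoid aggregates. Mean DAB at each nuclear centre, on a scale from 0 (darkest) to 255, will provisionally be graded strong below 70, moderate at 70–120, weak at 120–170 and negative above 170. We will adjust these limits on inflamed sections until granulocytes fall outside the strong class while clearly labelled tumour nuclei remain.

Because paler proliferating cells are omitted, we will retain all class counts and percent positive. We will check overlays against manual counts, flag tumours whose inflammatory cells exceed 10% of tumour cells, and repeat the comparison without them.

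This approach comes from dogs, and its tumour specificity is unproven. KIT/Ki-67 double labelling of a subset will test it in our horses.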